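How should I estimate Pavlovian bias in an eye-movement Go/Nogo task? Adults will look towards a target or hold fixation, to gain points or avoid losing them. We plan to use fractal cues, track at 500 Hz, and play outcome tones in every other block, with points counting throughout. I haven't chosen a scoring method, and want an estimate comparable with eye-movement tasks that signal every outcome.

Best answer: For half your session, people will act without learning the result, although the cues will still carry promise or threat. This can alter the choices themselves, possibly because actions seem less effective and cues take over, or possibly because people become conservative.

With button presses, withholding feedback suppresses responses mainly to loss cues and can raise measured bias by about 40%, even while overall accuracy improves. For eye movements that is only a suspicion. If your silent blocks do likewise, a session average would exaggerate your participants' bias relative to those other tasks.

Provisionally predict a larger bias in silence, and check it. Get accuracy for all four conditions per person and block, counting a look as go. Calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), and compare block types, adjusting for block number. If the pattern carries over, silent blocks should show fewer looks after loss cues and little change after win cues. Use the tone blocks for your outside comparison, and report the silent ones separately, leaving both explanations open.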